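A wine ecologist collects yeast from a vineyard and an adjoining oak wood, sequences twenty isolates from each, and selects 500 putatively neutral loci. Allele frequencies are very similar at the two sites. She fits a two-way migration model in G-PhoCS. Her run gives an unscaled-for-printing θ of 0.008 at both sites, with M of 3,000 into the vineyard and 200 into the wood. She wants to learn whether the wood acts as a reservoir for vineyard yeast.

1. How do sequences come to record migration, and when does that record fade?

Migrants carry variants typical of their home population into another. With frequent exchange, both sites share nearly everything, so opposite histories leave similar data. This probably explains why G-PhoCS runs can contradict each other on size and direction above roughly one migrant per generation.

2. Do her numbers establish a woodland reservoir?

They do not. Using Nm = M × recipient θ/4 gives 6 into the vineyard and 0.4 into the wood. One value above 1 makes both suspect, and another run might reverse them, however tight her intervals. She should report abundant gene flow without specifying its exact level or direction.

3. What would justify a stronger conclusion?

She needs agreement among at least three separately seeded, separately reported chains, together with successful simulations. These should copy her population sizes, divergence time and sampling, with unidirectional and symmetric migration spanning Nm of 0.01 to 10. Replicate fits under her settings must find true directions without creating false asymmetry. The threshold has been examined under few conditions, so this also shows whether it applies to her yeast.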